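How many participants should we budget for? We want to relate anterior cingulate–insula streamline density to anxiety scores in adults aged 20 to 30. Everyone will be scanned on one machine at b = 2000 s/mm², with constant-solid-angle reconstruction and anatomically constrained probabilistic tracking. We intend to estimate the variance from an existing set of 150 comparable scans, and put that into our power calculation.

Age-related white matter decline would normally need thought, but your narrow, young age range makes it a minor issue.

Before trusting that variance, ask whether the measurement can register your target at all. When a small feature is read through a much larger overlapping one, values pile up near zero, and their spread partly reflects who happened to escape the interference. Recruiting more people doesn't remove that floor.

The fibers you want run laterally through large anterior–posterior bundles, which dominate the orientation functions and redirect streamlines. Expect the insular route to be absent in something like two thirds of your reconstructions. You would be powering a study of tracking failures, and could miss a real association.

Use the existing scans to settle the measurement first. If ordinary tracking confirms scarce lateral routes and mainly front-to-back orientations, align the scans and sample a few hundred shared directions. In the frontal crossing region, divide each amplitude by the across-subject standard deviation for that voxel and direction, and retrack with identical settings. Flooring near-zero deviations is a sensible but untested safeguard, so check stability across floors and cohort halves.

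Look for anatomically plausible gains concentrated in the insula and ventrolateral prefrontal cortex. The evidence is still thin, and a switch to multi-tissue deconvolution would need fresh checking. If those checks pass, calculate your sample size from the reweighted densities, and preregister both corrected and uncorrected analyses.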